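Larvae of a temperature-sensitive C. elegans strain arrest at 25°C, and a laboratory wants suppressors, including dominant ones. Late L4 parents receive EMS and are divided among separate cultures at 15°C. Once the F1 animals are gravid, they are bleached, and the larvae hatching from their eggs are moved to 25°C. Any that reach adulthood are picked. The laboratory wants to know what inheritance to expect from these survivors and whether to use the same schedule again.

The expectation follows from tracing one lesion to a selected animal.

1. EMS ethylates a guanine in a parental germ cell. The base may mispair at the next replication or only several divisions later.
2. Following L4 exposure, the mutation can therefore arise in just part of an F1 embryo. If F1s were selected, some could be rescued without having mutant germ cells. That design calls for treatment around L2, allowing fixation within the parent.
3. Here the F1s stay at 15°C, and selection begins with their offspring. An allele present only in F1 somatic cells is lost before selection.
4. An allele that reaches an F2 arrives in a gamete. It is present from the zygote onward, in both soma and germline.
5. A survivor heterozygous for a fully penetrant, viable dominant suppressor should thus give 1/4 + 1/2 = 3/4 suppressed self-progeny. A homozygote should give only suppressed progeny.

The laboratory can keep its L4 schedule. It should single the survivors, retest their broods at 25°C as usual, and retain one independent line per culture.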